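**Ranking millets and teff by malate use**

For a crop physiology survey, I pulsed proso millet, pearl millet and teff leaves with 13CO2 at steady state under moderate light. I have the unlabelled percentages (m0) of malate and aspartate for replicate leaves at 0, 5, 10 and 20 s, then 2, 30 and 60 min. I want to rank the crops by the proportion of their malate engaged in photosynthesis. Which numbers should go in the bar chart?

**Best answer**

Fit a straight line of malate m0 (y) against aspartate m0 (x) for each crop, using only the individual leaves harvested within 20 s. Each bar is 100 minus that line's intercept, with error bars from the intercept's confidence interval.

Nearly all aspartate takes part in photosynthesis, and it shares a precursor with malate. Extrapolating to fully labelled aspartate therefore shows how much malate the fast cycle leaves untouched. Check that aspartate m0 heads towards zero in a single phase and that the residuals show no bend.

It is tempting to chart 100 minus malate m0 at an hour, but even a flat tail can include malate slowly labelled by other metabolism. Those upper bounds could put your crops in the wrong order. Avoid borrowing one crop's correction for another, since active fractions can differ severalfold even within a C4 subtype.

The fit understates the pool where active malate lags aspartate, and overstates it where much aspartate is idle. Reports are not consistent, so add the one-hour values as dots and see whether the ranking changes.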